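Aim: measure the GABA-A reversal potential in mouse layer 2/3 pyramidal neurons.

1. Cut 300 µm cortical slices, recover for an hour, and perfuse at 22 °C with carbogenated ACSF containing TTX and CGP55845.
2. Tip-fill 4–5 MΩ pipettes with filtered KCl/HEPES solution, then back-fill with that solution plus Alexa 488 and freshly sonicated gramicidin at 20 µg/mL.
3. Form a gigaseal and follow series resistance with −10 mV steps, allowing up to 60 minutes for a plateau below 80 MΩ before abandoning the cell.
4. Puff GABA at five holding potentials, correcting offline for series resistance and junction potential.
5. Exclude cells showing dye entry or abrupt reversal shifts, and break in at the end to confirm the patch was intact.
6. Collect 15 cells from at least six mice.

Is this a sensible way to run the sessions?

The measurement depends on the neuron keeping its own chloride concentration until GABA opens the channels. The most obvious threat is the KCl in your pipette, but gramicidin pores pass monovalent cations and essentially exclude chloride. A rupture would let chloride in and push the reversal towards zero, while also admitting Alexa 488, which cannot pass through the pores. Your exclusion criteria catch both signs, and the final break-in shows that each cell could have revealed a rupture.

Gramicidin escaping during the approach could spoil the seal, but the clean tip-fill addresses that. Freshly sonicated drug at 20 µg/mL and an hour for perforation are both reasonable. Access resistance near 80 MΩ does produce voltage error, roughly 8 mV per 100 pA. However, you track it and correct offline, and the GABA current itself vanishes at reversal, leaving mainly the error from holding current, which the same correction covers.

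The puffs can themselves move chloride, particularly at potentials far from reversal. With ordinary brief, spaced applications and measurement early in the response, five potentials should disturb it little. CGP55845 removes the GABA-B potassium current that would otherwise pull the reversal negative, and TTX suppresses spike-driven input. Bicarbonate from the carbogenated ACSF also passes through GABA-A receptors, making the reversal somewhat more positive than the chloride equilibrium potential, but that is properly part of the quantity you set out to measure.

Finally, chloride transport is slower at 22 °C than in the animal, and neurons injured by slicing can accumulate chloride. The temperature defines the conditions your number describes without invalidating it, and the recovery hour, with normal selection of healthy cells, limits the effect of injury.

I see no remaining risk large enough to justify changing the protocol, and I am fairly confident it will give a sound GABA-A reversal potential for these neurons at room temperature. The likeliest cost is time lost to cells that perforate slowly or rupture. Go ahead as planned.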